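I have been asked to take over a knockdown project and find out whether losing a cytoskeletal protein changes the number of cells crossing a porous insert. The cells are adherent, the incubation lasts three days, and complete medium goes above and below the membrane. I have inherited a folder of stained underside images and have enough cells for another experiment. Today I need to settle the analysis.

Ordinarily I would compare stained cells per field, but that scores a cell only if it both crossed and held on. My knockdown could easily change holding on. Three days in serum gives cells ample opportunity to drop off, so a paler membrane might be mistaken for blocked passage.

The inherited images can therefore speak only to retention. For the new run I will save the plate and obtain two numbers per well. U is the whole underside population. D is everything on the floor, counted after 70% ethanol fixation and two gentle PBS washes, plus live cells pelleted beforehand from the lower medium. Field averages become totals when I multiply by the ratio of surface area to field area.

My crossing estimate will be U + D. Should U fall while that sum stays level, I will suspect weaker anchoring with unchanged crossing. Should D rise with U level, the images alone would have hidden extra cells.

I also need a viability check and a repeat with division blocked, since cells can multiply or die after arrival. Any claim about speed will need its own motility assay.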